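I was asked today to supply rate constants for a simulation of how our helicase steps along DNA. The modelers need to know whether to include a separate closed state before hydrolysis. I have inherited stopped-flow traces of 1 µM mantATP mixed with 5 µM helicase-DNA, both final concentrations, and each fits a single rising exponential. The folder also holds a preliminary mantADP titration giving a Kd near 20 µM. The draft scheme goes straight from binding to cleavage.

That mantADP Kd is four times the enzyme concentration. Product occupancy is about [E]/([E] + Kd), or 5/25, so roughly four-fifths of the label ends up free and dim. If closure is slow and cleavage and release follow promptly, the dimming would share closure's rate and could cancel its rise. I can't drop the closed state on this evidence, or the simulation may assign closure's delay to chemistry.

The slow amplitude should be about fD × ΔFD − fT × ΔFT, meaning occupancy times enhancement for the product, minus the same for the initial complex. I need to push fD up. Reaching 90% with mant would take 180 µM enzyme, so another label is more realistic.

First I'll measure candidate diphosphates against helicase-DNA, including deac-aminoADP and a repeat of mantADP. Fitting kobs = kon[diphosphate] + koff gives Kd as koff/kon, and an unlabeled ADP chase will pin down koff better than the intercept. Km values won't answer this.

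I'll keep the label with the highest product occupancy, as long as its triphosphate is hydrolyzed and binding outruns the next step severalfold. Then I'll rerun with saturating DNA and the most enzyme I can manage, at least fivefold over nucleotide. A matched diphosphate shot should finish at the same fluorescence if both end in the same complex.

Suppose a slow phase appears. I'll need quench-flow for cleavage and a biosensor for phosphate, but three equal rates won't give the modelers an order. For that I need ATPγS bearing the same fluorophore, checked for negligible cleavage over the trace. If the phase persists, plateaus in rate as enzyme rises, and remains with a single isomer, I'll put a conformational step before hydrolysis.

That wouldn't prove masking in the old traces, since labels can sense different motions. I'll mark the constants as analog-specific. If no product stays bound, I'll fit release explicitly and ask the modelers to run both schemes.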